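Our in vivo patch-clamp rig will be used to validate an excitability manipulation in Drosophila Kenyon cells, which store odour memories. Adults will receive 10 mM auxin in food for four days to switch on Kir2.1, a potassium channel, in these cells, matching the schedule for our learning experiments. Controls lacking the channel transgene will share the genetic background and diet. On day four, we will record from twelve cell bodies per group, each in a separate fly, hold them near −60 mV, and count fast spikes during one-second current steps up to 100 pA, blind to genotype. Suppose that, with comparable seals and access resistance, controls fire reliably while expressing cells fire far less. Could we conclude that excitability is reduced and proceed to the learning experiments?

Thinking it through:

Four days of auxin could affect feeding, metabolism or neuronal physiology in addition to switching on the channel. However, the controls eat the same food and share the genetic background, so a general effect of auxin would appear in both groups. If those controls fire reliably, the diet alone cannot reasonably explain the loss of spikes in expressing cells.

Holding near −60 mV has a side effect too, since it cancels the resting hyperpolarisation through which Kir2.1 does part of its work. The added potassium conductance remains, though, and lowers input resistance, so each current step initially produces less depolarisation. Starting both groups at the same voltage should, if anything, understate the silencing in an undisturbed cell. A damaged seal could mimic that leak, but seals and access resistance are comparable.

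Kenyon cells have input resistances in the gigaohm range, and 100 pA across even one gigaohm would nominally give 100 mV. The largest steps might therefore cause depolarisation block, which also reduces spike counts. Yet the controls, with their higher resistance, should reach block first. That would narrow the difference we see and is unlikely to create it, particularly across a series that includes smaller steps.

We should also consider whether the extra conductance merely hides spikes, since they arise in the neurite and reach the cell body passively. Fast events are attenuated largely by the neurite's resistance and the membrane's capacitance, and Kir2.1 passes less current as the cell depolarises. It should therefore oppose the approach to threshold much more than it shrinks a spike already under way. Wholesale concealment of normal firing seems unlikely. With one cell per fly and blind recording, the twelve observations per group are also independent and protected from our expectations.

Given that result, we could conclude with good confidence that excitability is reduced on the induction schedule that we intend to use, and we should proceed to the learning experiments.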